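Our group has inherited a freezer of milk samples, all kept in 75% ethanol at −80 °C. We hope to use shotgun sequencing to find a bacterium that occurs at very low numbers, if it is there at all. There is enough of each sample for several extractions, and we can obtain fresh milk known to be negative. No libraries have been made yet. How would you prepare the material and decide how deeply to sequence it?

Make host depletion your default. Without it, the animal's DNA usually takes more than 95% of reads and a rare organism can go unseen. Alcohol storage is no reason to dismiss selective lysis, because bacteria can still retain useful DNA through the nuclease treatment.

For each extraction, centrifuge 4 mL of mixed sample at 16,000 × g, discard every trace of liquid, and take up the pellet in 200 µL of PBS. Run HostZERO, finishing host removal before milling with beads in a precooled instrument at 50 Hz for 3 minutes. Yields will be small. Below 2 ng/µL, put a fixed 50 µL into TruSeq Nano.

Tolerance of ethanol has little testing behind it, so check your organism first. Preserve spiked and unspiked portions of your negative milk, and process both with and without depletion. Include kit blanks, since reagent Pseudomonadaceae can appear enriched. Adopt depletion if BLAST-confirmed target reads per million increase and clearly beat background. Divide the target reads you need by that rate to get the depth in millions.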